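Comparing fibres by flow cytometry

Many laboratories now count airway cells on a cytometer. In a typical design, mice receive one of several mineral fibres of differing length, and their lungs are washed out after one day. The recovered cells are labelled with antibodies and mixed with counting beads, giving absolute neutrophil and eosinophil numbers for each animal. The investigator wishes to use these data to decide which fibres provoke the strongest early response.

A ranking taken straight from the cytometer may place the most injurious fibre below a milder one. The instrument counts only cells that left the lung, and long fibres can produce congestion and aggregates that may prevent cells from leaving. Counting beads cannot account for cells that never reached the tube.

Each treatment, including vehicle and short- and long-fibre controls, therefore needs parallel animals whose lungs are fixed without washing at the same time point. Instil 10% formalin, embed all lobes flat, and prepare 4 μm haematoxylin and eosin sections. Grade infiltration, early granulomas and interstitial thickening blind, using criteria fixed in advance.

Accept an order when cytometry and histology both support it. When marked lesions accompany few granulocytes, present both findings and leave that fibre tied or unresolved. A weak response means that both measures are low.

Such reversals rest on limited evidence and cannot be corrected numerically. The practical check is the long-fibre control: if it is positive in sections alone, the cytometric order should not be trusted.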